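Does finding a molecule tell you where it was made? In fetal muscle nuclei, a single bright spot of H19 RNA looks just like a gene being transcribed. Stain the DNA too, and both gene copies often lie elsewhere, possibly because the RNA has drifted.

Or take a root making a red reporter meant to stay in the endoplasmic reticulum. Some of the protein remains free and enters adjoining cells, which then seem to express it. Both times, we see a product and wrongly place its maker on the spot.

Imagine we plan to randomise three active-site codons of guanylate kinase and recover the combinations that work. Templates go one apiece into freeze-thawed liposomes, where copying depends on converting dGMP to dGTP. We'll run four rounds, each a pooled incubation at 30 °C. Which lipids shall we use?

Our nucleotide corresponds to the RNA or the red protein, and a liposome with a dead enzyme to the cell next door. In a plain phospholipid membrane, that liposome's DNA gets copied when producers are present, so every round enriches less than it should. Plant cells have connecting channels, whereas here the charged nucleotide probably leaks across the bilayer.

We can't swap our product for a bulkier reporter, so we change the wall. Start at 30 mol% cholesterol, reducing the phospholipids proportionally. As that only partly suppresses cross-feeding, test membranes with and without it. Load active and dead templates into separate batches, and incubate replicates alone and combined 1:1 after the final thaw, with external DNase. Any extra dead-template amplification in the mixture, measured by qPCR, is your cross-feeding. Keep the membrane that best favours active DNA at a usable yield.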